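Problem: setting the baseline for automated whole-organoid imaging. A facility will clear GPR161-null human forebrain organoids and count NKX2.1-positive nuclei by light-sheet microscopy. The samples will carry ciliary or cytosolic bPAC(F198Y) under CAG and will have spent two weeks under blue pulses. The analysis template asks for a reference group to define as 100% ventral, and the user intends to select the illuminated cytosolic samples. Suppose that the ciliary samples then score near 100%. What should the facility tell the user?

The reference samples combine a strong promoter with two weeks of cyclase activation. In GPR161-null forebrain organoids, that combination lowers the number of ventral progenitors even when bPAC remains cytosolic. The template would define an already dorsalised group as 100%, so an effective ciliary construct could appear to have done nothing.

To correct the analysis, proceed as follows.

1. Turn off the shared normalisation and export NKX2.1-positive nuclei as a fraction of all nuclei in each organoid.
2. Request dark-grown samples of both lines, and compare each illuminated group with its own dark counterpart.
3. Request parental organoids without bPAC that have received identical illumination. A cytosolic fraction below the parental one shows that the proposed reference is active.

If the ciliary line drops relative to its dark samples, ciliary activation is sufficient to reduce ventral fate. That conclusion does not require cilia to be the only effective source of cAMP.

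Unless the user has demonstrated compartment specificity with this exposure and duration, save the template with both illuminated bPAC groups marked as treated.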